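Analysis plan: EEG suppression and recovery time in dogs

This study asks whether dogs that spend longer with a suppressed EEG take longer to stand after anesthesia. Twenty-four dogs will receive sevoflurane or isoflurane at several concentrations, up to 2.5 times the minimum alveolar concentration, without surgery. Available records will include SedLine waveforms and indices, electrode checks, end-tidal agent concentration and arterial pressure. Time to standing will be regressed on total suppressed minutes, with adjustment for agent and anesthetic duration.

The result depends chiefly on counting suppressed minutes correctly, so no epoch will be excluded solely for its artifact percentage. SedLine sometimes marks heavily suppressed canine EEG as artifact in the absence of movement. Routine filtering could therefore take the most minutes from the most suppressed dogs and distort the regression.

Expected movement and expected suppression will be listed separately for each condition. We anticipate moderate artifact during wakefulness, almost none during continuous anesthetic EEG, and either high or low values during heavy suppression. Average artifact at greatest depth may far exceed awake values with sevoflurane while staying below them with isoflurane, as with propofol. Because this pattern is unexplained and weakly established, pilot recordings will determine where heavy suppression starts with each agent and whether it is flagged.

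Raw EEG, artifact, suppression ratio and muscle activity will be exported together. Indices will be summarized by dog and condition before pooling, and artifact will be plotted against the other two within each dog. It will never stand in for suppression, and low values will not be taken as evidence of lighter anesthesia.

A reviewer unaware of recovery times will classify flagged segments. Nearly flat segments with little muscle activity and acceptable impedance will be retained as suppression and checked against dose and arterial pressure. High muscle activity will indicate probable movement, and poor impedance a probable electrode fault. The reviewer will also note whether flags subside as continuous EEG resumes without electrode adjustment.

Suppressed time will be measured from all readable waveforms, flagged or unflagged, and summed to give the predictor. The monitor's ratio will be checked against 100 × suppressed time / total time.

We will report minutes lost for each agent and concentration. The recovery model will be fitted with and without flagged segments, and both slopes will be presented.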